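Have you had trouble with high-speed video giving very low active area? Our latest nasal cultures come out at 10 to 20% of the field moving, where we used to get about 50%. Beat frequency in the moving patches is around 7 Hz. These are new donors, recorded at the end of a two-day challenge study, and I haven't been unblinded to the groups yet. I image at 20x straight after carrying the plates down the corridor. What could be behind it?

The first thing I'd suspect is cooling on the way to the microscope, together with mucus holding the cilia down. A rate of 7 Hz is typical of cultures near room temperature, whereas at 37°C you'd expect roughly 10 to 15 Hz. Cooling mainly slows the beat, though, so it probably doesn't explain the whole loss of area. Two days of accumulated mucus or a dry surface could.

To separate them, record one insert as usual, then again after 15 to 20 minutes on a humidified stage at 37°C. Next, wash apically with warm PBS for ten minutes (about 200 µl for a 6.5 mm insert), remove it, let the culture recover for half an hour and record again. Recovery with warming points to temperature, and recovery with washing points to mucus or drying. Use a spare if possible, and collect any apical study samples first.

If the area stays low, the cultures may really have fewer working cilia. New donors can differentiate poorly, and the challenge itself may cause ciliostasis or cell loss. Stain the recorded inserts for acetylated tubulin. Sparse cilia mean poor differentiation or loss, while plentiful cilia mean they're static or the software is missing them. Check the latter by watching the raw video against the activity map, and confirm that focus, frame rate, illumination and thresholds match your old recordings.

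Stay blinded for now, since this could be your result. Low values in every insert suggest handling or the batch, and pre-challenge videos would show whether the donors started low. A colleague with the key can also check the untreated controls once your analysis settings are fixed.

For the next run, carry plates in a warmed insulated box, standardise the wash and equilibration, and record at least five preset fields per insert before and after challenge. Cultures that start poorly ciliated often benefit from another week or two of differentiation.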